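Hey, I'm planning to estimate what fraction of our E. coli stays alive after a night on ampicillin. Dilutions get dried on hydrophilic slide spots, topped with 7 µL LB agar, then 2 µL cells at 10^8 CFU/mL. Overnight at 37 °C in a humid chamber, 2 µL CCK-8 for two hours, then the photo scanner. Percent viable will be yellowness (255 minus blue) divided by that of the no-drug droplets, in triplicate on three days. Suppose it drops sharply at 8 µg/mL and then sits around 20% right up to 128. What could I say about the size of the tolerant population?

The thing to work out is what that 20% would be a percentage of. Each droplet starts with 2 × 10^5 cells. Without drug, these will grow overnight to very roughly 10^7 or more, so your denominator is a grown culture. Even if every treated cell survived without dividing, they would number only a percent or two of the control. The control colour may also saturate, which would inflate every ratio.

Then there is the zero. LB agar and CCK-8 have some colour of their own, and a droplet won't scan as pure white, so 255 minus blue is positive with no cells at all. If a sterile droplet read 215 in blue and the control read 55, you would get 40/200, or 20% "viable". That would stay flat from 8 to 128 µg/mL, just as a tolerant plateau might.

Subtracting a blank would help, but it wouldn't give you a survivor count. CCK-8 reports reducing activity, which is low in dormant survivors and can linger in cells that will never divide again. A surviving fraction of 0.1% would be just 200 cells, far too few to colour a droplet in two hours. Repeating on three days would reproduce the same floor.

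Add sterile droplets with reagent to find your background. To measure survival, recover and disperse parallel droplets at time zero and at several times during treatment, remove the ampicillin by washing or with β-lactamase, and plate on drug-free agar. Divide the colony counts by the starting count. A fast kill followed by a slow tail, with regrown survivors keeping the original MIC, would indicate a tolerant subpopulation.

From the scans alone, you could say that growth is inhibited at about 8 µg/mL in this format. You couldn't say how large the tolerant population is, or whether there is one.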